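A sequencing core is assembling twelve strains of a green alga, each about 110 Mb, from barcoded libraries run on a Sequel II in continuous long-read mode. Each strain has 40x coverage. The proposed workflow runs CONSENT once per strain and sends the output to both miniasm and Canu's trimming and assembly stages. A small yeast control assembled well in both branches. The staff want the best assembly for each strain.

**What should change before launch?** Canu should receive raw reads and correct them itself. Substituting CONSENT can shrink NGA50 more than tenfold and lose a third of the assembly, even where miniasm succeeds.

**Why is the control insufficient?** Small genomes can conceal the failure, just as simulations can misrank assemblers. Evidence is limited, so compare contiguity, accuracy and total length on a real algal strain.

**Is the miniasm branch settled?** No, correction can fragment that assembly too. Compare it with miniasm on raw reads followed by polishing.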